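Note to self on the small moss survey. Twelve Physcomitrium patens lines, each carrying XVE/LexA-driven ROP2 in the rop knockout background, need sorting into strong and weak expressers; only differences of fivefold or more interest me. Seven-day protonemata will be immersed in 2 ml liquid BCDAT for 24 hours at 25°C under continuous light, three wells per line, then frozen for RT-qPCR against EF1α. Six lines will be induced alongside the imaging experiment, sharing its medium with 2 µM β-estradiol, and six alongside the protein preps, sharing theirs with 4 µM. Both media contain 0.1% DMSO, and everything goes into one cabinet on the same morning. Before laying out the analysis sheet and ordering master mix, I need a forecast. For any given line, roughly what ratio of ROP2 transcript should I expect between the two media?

The ratio depends on where 2 µM sits on the XVE response curve. With very little estradiol, doubling the dose would roughly double the active receptor and the transcript. With a great deal, the receptor is already full, and further hormone can only bring precipitation or stress. The oestrogen receptor domain binds in the nanomolar range, and XVE induction in moss typically levels off at or below about 1 µM. Both media should therefore be on the plateau, while 4 µM is still below the concentrations where I would expect solubility or toxicity to matter.

Could the tissue see much less than the nominal dose? Protonemal filaments are one cell thick and immersed, so there is little barrier to entry. Plastic and metabolism may remove some hormone over 24 hours, but even the weaker medium supplies 4 nmol per well, and most of that would have to disappear before induction fell appreciably. A very short exposure might reveal a difference in how quickly induction starts, but a full day should largely erase it.

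Would weak lines respond differently from strong ones? Copy number and insertion context mainly change the height of the plateau, and every line has the same receptor, so a weak line is unlikely to be short of hormone. Restoring ROP2 could change growth and with it EF1α, but for a given line that should happen equally at two saturating doses. Excess XVE activity could burden the cells, but that too stops increasing once the receptor is occupied.

That leaves the fact that the two sets accompany different experiments. The base medium, DMSO, cabinet and starting morning are all shared, so nothing stated gives them another reason to diverge. Even a response proportional to dose would yield only twofold, against the fivefold differences you care about.

Expect a ratio of about 1, with measured values for 4 µM over 2 µM mostly between 0.7 and 1.4 from ordinary well and qPCR scatter. I am confident enough in that to analyse all twelve lines together, with no correction for medium.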